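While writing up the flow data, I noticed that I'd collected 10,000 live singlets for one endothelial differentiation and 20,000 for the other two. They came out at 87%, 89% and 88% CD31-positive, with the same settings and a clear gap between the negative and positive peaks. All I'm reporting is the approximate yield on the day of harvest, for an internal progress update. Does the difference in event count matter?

No, it doesn't matter. With 10,000 live singlets at about 88% positive, the 95% counting uncertainty is roughly ±0.6 percentage points, against ±0.5 with 20,000, which is negligible for an approximate yield.

You can write: "Three differentiations yielded approximately 88% CD31-positive cells at harvest (range 87 to 89%; at least 10,000 live singlets analysed per sample)."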